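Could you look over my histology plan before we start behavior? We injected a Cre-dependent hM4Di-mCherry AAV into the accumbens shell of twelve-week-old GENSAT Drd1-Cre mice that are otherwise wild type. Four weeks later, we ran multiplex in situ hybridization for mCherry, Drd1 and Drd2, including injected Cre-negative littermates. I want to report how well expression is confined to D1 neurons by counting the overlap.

Counting overlap is right here. This driver becomes a concern with an inherited floxed allele, where Cre expression at any age leaves a permanent deletion and D2 neurons can also lose the transcript. Your only loxP sites arrived with the virus in adulthood, so earlier Cre had nothing to recombine, and no native gene is being deleted.

Within the injection site, score cells blind. Report the fraction of mCherry cells expressing Drd1 for specificity, and the fraction of Drd1 cells expressing mCherry for coverage. Give the Drd2 overlap too, and check your injected littermates for leak as usual.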